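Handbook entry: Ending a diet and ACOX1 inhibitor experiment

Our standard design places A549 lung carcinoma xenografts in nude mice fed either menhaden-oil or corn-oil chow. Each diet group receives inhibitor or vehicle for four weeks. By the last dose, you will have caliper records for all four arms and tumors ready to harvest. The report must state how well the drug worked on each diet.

A tumor can lose cancer cells without shrinking, apparently because fluid, necrosis and possibly stroma fill the space. Evidence for this with fish oil and ACOX1 inhibition is limited, so check composition whenever size and histology disagree.

1. Prespecify viable cancer burden as primary, since size can miss a response.
2. Harvest after equal treatment durations. Weigh, bisect, drain uniformly and reweigh to separate fluid from tissue.
3. Cut complete paraffin sections at three or more evenly spaced levels. Keep and log torn ones, which may represent the best responders.
4. Stain for pan-keratin, vimentin and nuclei, with adjacent H&E, to distinguish cancer, stroma and necrosis.
5. **Scan whole sections and score only non-necrotic, keratin-positive cells with intact nuclei.** Selected fields miss the damage, and debris retains keratin. Work blind with fixed thresholds, checked manually in every arm.
6. Divide that area by total tissue area, including necrosis and stroma but excluding skin, tears and cavities. Multiply by drained weight to obtain each mouse's burden.
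7. Compare log burden between drug and vehicle within diets, and test the interaction to assess diet dependence.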